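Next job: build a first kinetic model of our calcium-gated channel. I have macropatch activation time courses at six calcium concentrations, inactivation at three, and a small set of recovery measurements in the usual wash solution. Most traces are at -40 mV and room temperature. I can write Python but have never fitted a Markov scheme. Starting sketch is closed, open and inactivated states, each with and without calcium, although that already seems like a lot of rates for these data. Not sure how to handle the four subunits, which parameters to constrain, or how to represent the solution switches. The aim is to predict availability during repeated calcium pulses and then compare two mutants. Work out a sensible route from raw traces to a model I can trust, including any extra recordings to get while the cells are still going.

Start with four states: closed, calcium-bound closed, open and inactivated, with inactivated returning to closed during wash. Treat the subunits as one effective binding step with a Hill exponent, adding four identical sites (4:3:2:1 binding, 1:2:3:4 unbinding) only if activation delays demand it.

1. Record more recovery now, using about eight log-spaced intervals with bracketing controls for rundown. Repeat in a more strongly chelated wash to check whether residual calcium slows recovery. Add deactivation after brief pulses, inactivation at the remaining concentrations, and pulse trains. Stay at -40 mV and log temperature.
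2. Measure solution exchange from open-tip junction currents, and use that waveform as the calcium input, with the wash at its calculated free calcium rather than zero. Exchange at the membrane can be slower.
3. Subtract leak and normalize to each patch's reference pulse.
4. Simulate the rate matrix with SciPy's solve_ivp, then fit log rates across all protocols with least_squares from about 50 starts.
5. Fix rates faster than your exchange, constrain maximum open probability by noise analysis, and impose microscopic reversibility on reversible loops. If calcium favors inactivation, reversibility requires the inactivated state to bind it more tightly, so recovery can stall during pulses and possibly in the wash. Use recovery rate ≈ k₀ / (1 + [Ca²⁺]/K), where k₀ is the calcium-free rate and K is that state's own apparent dissociation constant.
6. Check that you can recover parameters from synthetic data, bootstrap by patch, and predict the withheld trains. Add a second inactivated state if recovery is biexponential.
7. Fit the mutants with the same scheme, testing which rates must differ.

If rates remain poorly determined, a two-state available/inactivated model may still predict your trains well.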